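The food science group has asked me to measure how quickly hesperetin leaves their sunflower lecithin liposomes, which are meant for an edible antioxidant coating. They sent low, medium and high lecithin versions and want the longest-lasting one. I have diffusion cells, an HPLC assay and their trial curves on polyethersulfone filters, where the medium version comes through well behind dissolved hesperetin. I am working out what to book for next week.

Above all, I must put every version across more than one filter material, particularly the high lecithin one. Liposomes caught on a filter would look just like the long-lasting product they want. That comfortable distance from the solution might be made by the filter, even if another filter passes free hesperetin equally fast.

I will add PTFE with the same pore size, provided it wets when presoaked in our receptor fluid. I should book six eight-hour runs per version per filter, plus controls with equal hesperetin in the same solvent.

After allowing for withdrawn aliquots, I will graph release per area against √t and fit the straight section. Its gradient gives the rate, and squaring its time-axis crossing gives the lag. Each spent filter gets shredded, sonicated for 15 minutes in ethanol and assayed.

If the between-filter rate ratios differ across versions, judged with confidence intervals, a filter is contributing. I will abandon one that slows, delays and retains together. I cannot assume which suits food liposomes, and I will check for lecithin downstream before believing the quicker one.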